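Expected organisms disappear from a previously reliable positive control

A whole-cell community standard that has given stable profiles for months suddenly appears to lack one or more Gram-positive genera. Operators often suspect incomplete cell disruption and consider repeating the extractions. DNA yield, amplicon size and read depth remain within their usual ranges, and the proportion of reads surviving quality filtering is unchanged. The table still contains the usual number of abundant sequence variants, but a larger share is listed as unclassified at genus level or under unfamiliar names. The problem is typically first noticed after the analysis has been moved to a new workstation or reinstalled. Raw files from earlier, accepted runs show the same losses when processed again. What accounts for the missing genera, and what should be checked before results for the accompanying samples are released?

The genera are almost certainly still present but are being named differently, because the reinstallation changed the taxonomic classification. Old raw files show the same losses, so cell disruption is not responsible and the extractions need not be repeated.

The likely causes, in order, are:

- The reference database or its version has changed. For example, the 2020 division of Lactobacillus turned Lactobacillus fermentum into Limosilactobacillus fermentum. Restore the original release or update the expected names.
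- The classifier is unsuitable, having been trained on another primer region or an incomplete reference. Restore the validated file or retrain it for the correct amplicon.
- The confidence threshold or classification method has changed, leaving more assignments at family level. Reinstate the previous settings.

The quickest check is to compare the old and new outputs from one accepted run by actual sequence. Identical variants with matching counts but different labels confirm the diagnosis. Search the affected variants against the supplier's reference sequences to establish their identity. If the variants themselves differ, compare trimming and denoising settings.

Before release, confirm that both current and historical controls meet the acceptance criteria, then reprocess all accompanying samples with that same configuration. Review any results issued since the move. If the old setup cannot be recovered, validate the new one against archived runs, and keep its database, classifier and software versions fixed together.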